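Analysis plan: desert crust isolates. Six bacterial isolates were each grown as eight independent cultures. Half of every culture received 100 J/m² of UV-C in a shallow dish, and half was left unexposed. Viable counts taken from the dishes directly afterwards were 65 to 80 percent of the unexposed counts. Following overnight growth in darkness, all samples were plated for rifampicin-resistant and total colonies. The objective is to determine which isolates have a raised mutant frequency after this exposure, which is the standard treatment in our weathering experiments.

An induced mutant is counted only if it survives the irradiation. When a dose kills nearly all cells, a mutable strain can therefore appear unresponsive, and lower doses are needed before a negative is interpreted. Here, most cells of every isolate survived, as measured in the exposed liquid before regrowth. Excessive killing is not concealing a response, so the ordinary comparison at one dose will proceed.

For each sample, mutant frequency will be the resistant count per millilitre divided by the viable count per millilitre. Each isolate's induction will be its median exposed frequency divided by its median unexposed frequency. Because the halves share a parent culture, we will use Wilcoxon signed-rank tests, with Holm correction across the six isolates.

The results table will give dose, survival, both medians, induction and the adjusted P value. An isolate without a significant rise will be described as showing no measurable increase under this treatment. Conclusions will apply to the stated exposure, and no response will be assigned to a particular polymerase. No further irradiations are required.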